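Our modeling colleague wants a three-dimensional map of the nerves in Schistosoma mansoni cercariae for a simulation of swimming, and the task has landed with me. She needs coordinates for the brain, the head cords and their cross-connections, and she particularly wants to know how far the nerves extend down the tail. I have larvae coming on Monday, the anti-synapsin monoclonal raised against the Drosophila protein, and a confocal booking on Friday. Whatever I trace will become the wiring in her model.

Any nerve I fail to label will be absent from the simulation, so the decision that matters most is how I permeabilize. The tegument makes me want Proteinase K, but it degrades synapsin staining, probably along with the epitope. Tracing tubulin instead would be no escape. Just 5 minutes at 2 µg/mL often eliminates its neural labeling while the protonephridial cilia stay bright. I'll use a long fix and detergent, with no protease.

1. I'll combine equal volumes of cercarial suspension and 8% formaldehyde in artificial pond water, mixing vigorously. Fixation lasts 2 hours, well beyond the 20–25 minutes used for other markers.

2. I'll rinse in PBSTx (PBS plus 0.3% Triton X-100), letting the animals settle or spinning them for a few seconds.

3. I'll permeabilize for 20 minutes using 1% SDS in PBS. Room temperature seems sensible because cold SDS precipitates.

4. After another PBSTx rinse, I'll block for about 2 hours in PBSTx containing 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.

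5. The primary goes on overnight at 4 °C. I'll wash for more than 2 hours, then add fluorescent secondary at 1:400–1:500 for another night at 4 °C.

6. I'll wash, counterstain with DAPI and mount. Before tracing, I want to see the cephalic neuropil ringed by nuclei, longitudinal cords and commissures in the head, and two cords in the tail.

Should the cords be too faint to follow, I'll repeat with peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature, wash for 2 hours, and develop with fluorescein tyramide at 1:50. This is said to improve signal-to-noise, which I can check against an unamplified aliquot.

The basis for all this is qualitative. The loss from protease has not been quantified, and I don't know how much the long fix and the SDS each contribute. I'll mark fading nerve ends as uncertain in the coordinates I hand over.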